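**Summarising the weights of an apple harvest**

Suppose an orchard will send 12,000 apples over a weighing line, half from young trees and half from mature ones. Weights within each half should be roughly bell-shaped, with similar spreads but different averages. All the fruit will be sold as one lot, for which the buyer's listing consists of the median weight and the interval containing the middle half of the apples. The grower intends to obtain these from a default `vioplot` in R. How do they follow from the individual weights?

Start with how a weight arises. A randomly chosen apple is equally likely to come from either kind of tree. With means μ₁ and μ₂ and a common standard deviation σ, the fraction of apples weighing at most w is

F(w) = ½Φ((w − μ₁)/σ) + ½Φ((w − μ₂)/σ),

where Φ is the standard normal cumulative distribution function.

The buyer's three numbers are the weights at which F equals 0.25, 0.5 and 0.75. Because F rises steadily, each has exactly one value, whatever the distance between the means.

Next, estimate F by counting. The number of apples weighing at most w, divided by 12,000, approximates F(w). Sorting the weights therefore puts the lower quartile between apples 3,000 and 3,001, the median between apples 6,000 and 6,001, and the upper quartile between apples 9,000 and 9,001. This step needs no estimate of either mean or of σ.

Now consider what the plot draws. Its outline is an estimate of the density, which is the slope of F. That outline misleads when the question is how many peaks there are. With equal Gaussian groups about 2.5σ apart, the true density has two, while default `vioplot` draws one, even for a harvest this large. Describing peaks would call for Hartigan's dip test and a second plot from `MDplot` or `geom_violin`.

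The listing, however, contains only the median and the middle half. These appear in the inner box, which is calculated from the sorted weights without using the outline. The grower's intended approach is thus the right one.

1. Load all the weights into one vector, `w`.
2. Draw `vioplot::vioplot(w)` with its defaults.
3. Read the median at the central dot and the quartiles at the ends of the thick box, using `quantile(w, c(0.25, 0.5, 0.75))` to print the numbers.
4. List the lot with that median and the interval from the lower to the upper quartile.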